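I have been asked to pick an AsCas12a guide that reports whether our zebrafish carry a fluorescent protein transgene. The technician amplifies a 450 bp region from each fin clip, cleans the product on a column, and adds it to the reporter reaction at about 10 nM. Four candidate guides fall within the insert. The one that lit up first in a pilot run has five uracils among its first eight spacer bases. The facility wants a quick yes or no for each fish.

Those uracils make me pause, so I should recall when they matter. When Cas12a has to search through abundant unrelated DNA, it loses time at decoys, which are sites with a PAM and a matching seed. Guides can be delayed by severalfold different amounts even with equally frequent decoys. Pyrimidine-rich seeds, especially uracil-rich ones, tend to suffer most, and purine-rich, low-GC seeds least. If we were adding unamplified genomic DNA, I would rank the seeds that way and time the guides in background.

But what goes into this well is a cleaned PCR product. The amplicon dominates, and the trace of fish genome carried over gives the enzyme very little else to search. The ranking in clean buffer therefore applies to our samples, and I can choose in the usual way.

First, I will confirm that each site has a TTTV PAM, where V is A, C or G, and that its full target is absent from the product a noncarrier would give. I will also check that no spacer is predicted to disrupt the folding of the guide's repeat.

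Next, I will run all four guides in triplicate on 10 nM carrier amplicon, keeping enzyme, guide, reporter and temperature the same. Each guide gets no-target wells and a noncarrier sample taken through the same PCR and cleanup.

Then I will subtract the no-target traces and find the time to half of the plateau fluorescence. I will take the guide with the shortest half-time whose negatives stay low, and set a read time at which known carriers and noncarriers separate clearly.

If the pilot winner holds up in triplicate, I will use it, uracils and all. I see no reason to add a comparison in background DNA for this assay.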